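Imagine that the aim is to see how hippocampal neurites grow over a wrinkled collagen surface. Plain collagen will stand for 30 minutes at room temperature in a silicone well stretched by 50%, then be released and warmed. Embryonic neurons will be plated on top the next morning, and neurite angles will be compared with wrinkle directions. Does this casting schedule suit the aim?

Start from how the surface forms. Releasing the well shortens the collagen, and if it has already set, its fibrils buckle and its surface wrinkles. Wrinkles therefore call for late release.

That schedule is costly when embryonic hippocampal neurons are inside the gel, since most look alive at two hours but few reach day 3. Here the neurons arrive the next morning and experience neither the wait nor the release, so it does not matter which does the harm. Keep the 30-minute hold, confirm the wrinkles and plate as planned.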